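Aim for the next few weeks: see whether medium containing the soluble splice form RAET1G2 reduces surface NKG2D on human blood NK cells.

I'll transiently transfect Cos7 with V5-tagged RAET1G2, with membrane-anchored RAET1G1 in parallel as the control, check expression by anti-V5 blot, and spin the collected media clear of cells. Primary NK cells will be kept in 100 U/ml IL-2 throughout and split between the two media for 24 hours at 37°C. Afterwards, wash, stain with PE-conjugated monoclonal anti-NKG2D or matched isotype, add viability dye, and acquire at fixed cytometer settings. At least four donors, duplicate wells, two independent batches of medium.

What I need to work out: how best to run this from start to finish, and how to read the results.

The readout depends on antibody reaching NKG2D, so could bound RAET1G2 hide the epitope? Some clones do compete with ligand, but the ligand would have to stay bound through washing and staining. Soluble monomeric human NKG2D ligands generally bind with modest affinity and dissociate within seconds to minutes. After thorough washing and 30 minutes with saturating antibody, little should remain, so masking is unlikely to explain a substantial fall. An aliquot given each medium for 30 minutes on ice, where internalisation stops, is an easy confirmation.

I'll transfect matched Cos7 cultures, collect the media at 48–72 hours, spin them clear, and blot both lysates and media for V5 to confirm expression and enrichment of soluble ligand in the RAET1G2 medium. Each donor's NK cells will get both batches of both media in duplicate, at the same cell density and proportion of conditioned medium, with IL-2 at 100 U/ml. A fresh-medium well will provide a baseline.

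After 24 hours, I'll wash twice, stain cold with titrated antibody or isotype, add viability dye, and acquire each donor's samples together. I'll gate on live single NK cells and use isotype-subtracted median PE fluorescence, since nearly all NK cells express NKG2D and the percentage positive can miss a real shift.

For each donor, I'll average the duplicates, calculate the RAET1G2/RAET1G1 ratio for each batch, and average the log ratios. Donors are the replicates, so I'll report their geometric mean ratio and 95% confidence interval, showing the batches separately too.

A ratio consistently below one across donors and batches, with similar viability and no fall on ice, will mean that RAET1G2-containing medium reduces surface NKG2D. A ratio of 0.6, for example, is a reduction of about 40%. A ratio tightly around one, with secretion confirmed, will mean no appreciable reduction relative to control at this dose and time.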